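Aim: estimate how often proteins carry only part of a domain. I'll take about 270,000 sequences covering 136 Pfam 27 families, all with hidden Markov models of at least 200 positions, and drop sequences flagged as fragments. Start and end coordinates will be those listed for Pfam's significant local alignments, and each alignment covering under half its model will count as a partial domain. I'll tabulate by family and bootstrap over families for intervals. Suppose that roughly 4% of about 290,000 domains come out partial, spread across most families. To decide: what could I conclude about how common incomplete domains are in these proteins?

I would be counting roughly 11,600 short alignments, so I need to ask whether a short alignment means that the rest of the domain is absent. A local alignment reports only the stretch that scores well. With models of 200 or more positions, an insertion or a divergent segment can break one complete domain into several matches. A domain matching positions 1 to 120 and 170 to 300 of a 300-position model would give me two partials although nothing is missing from either end. If only about 1% of domains split that way, they would supply half my count. That is entirely plausible for long, diverse families, and nothing in my procedure joins the pieces.

I also worry about single matches that stop early because similarity fades, while the protein continues through the rest of the fold. These need only occur in a few percent of domains to account for the whole signal. Finding partials across most families would not reassure me, because both effects come from the shared alignment method, and bootstrapping preserves that bias.

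Finally, dropping flagged fragments leaves unflagged errors in gene prediction, such as wrong start sites and missed exons. These could explain many of the cases where the database sequence really does lack part of the domain.

I could conclude that about 4% of these Pfam alignments cover under half their model, but not that 4% of domains are incomplete. Most are probably alignment or annotation artefacts, with real partial domains considerably rarer. To estimate their frequency, I would merge neighbouring matches that cover successive parts of the same model, then realign the remainder with their flanking sequence against the full model. I would keep cases where a terminus or another domain leaves no room for the missing part, check their gene models against transcripts and orthologues, and count the survivors per protein.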